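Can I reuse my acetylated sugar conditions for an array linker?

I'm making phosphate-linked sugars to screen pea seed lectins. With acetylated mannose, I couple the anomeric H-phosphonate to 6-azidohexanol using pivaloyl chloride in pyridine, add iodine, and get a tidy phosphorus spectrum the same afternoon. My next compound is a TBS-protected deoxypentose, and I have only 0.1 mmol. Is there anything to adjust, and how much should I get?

Best answer: Change the solvent to 2,6-lutidine, including the solvent for your iodine. Acetates make your mannose fairly unreactive at the anomeric carbon. A silylated deoxypentose lacks that protection, so pyridine may push out the activated phosphorus group and turn much of your sugar into an N-glycosyl pyridinium salt. Lutidine's methyl groups get in the way of that attack.

For the full batch, take the thoroughly dried salt up in 1–2.4 mL of dry lutidine with 0.4–0.5 mmol of linker. After ten minutes, drip in 0.45 mmol of pivaloyl chloride. You will be finishing tomorrow, as coupling needs around 22 hours, and ³¹P NMR should decide the endpoint. Then give it an hour at 0 °C with 0.15 mmol of iodine in 1 mL of 50:1 lutidine/water. Quench with buffered thiosulfate, extract, and keep 1% triethylamine in your column eluent.

Hope for about 40 µmol. I'm generalising from one azidoarabinose, so check for the diester near −2 ppm and a 6–7.5 Hz phosphorus splitting of the anomeric proton.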